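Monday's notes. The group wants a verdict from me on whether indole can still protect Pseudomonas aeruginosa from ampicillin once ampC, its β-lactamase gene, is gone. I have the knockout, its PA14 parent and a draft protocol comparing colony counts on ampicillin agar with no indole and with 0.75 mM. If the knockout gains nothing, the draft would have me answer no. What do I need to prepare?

I need more indole concentrations. P. aeruginosa without ampC loses protection on ampicillin agar at one dose but has it at another, so 0.75 mM alone cannot justify a no.

First I will find ampicillin levels that leave each strain a similarly small, countable population. Then I will spot dilutions at 0, 0.25, 0.75, 1 and 2 mM indole, with and without ampicillin, boxing each concentration separately. My readout is the 24-hour count with drug divided by the count without it. Any reproducible rise above the knockout's indole-free value means AmpC is not strictly needed.

My benchmate may well ask, "What makes the dose matter, and does your plan hinge on that?"

The cause is unresolved. Extra ampicillin sensitivity might explain why some mutants need more indole, but it cannot alone explain why efflux mutants need less. My plan holds either way, because it matches inhibition and looks on both sides of the original dose. I will pour the whole series.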